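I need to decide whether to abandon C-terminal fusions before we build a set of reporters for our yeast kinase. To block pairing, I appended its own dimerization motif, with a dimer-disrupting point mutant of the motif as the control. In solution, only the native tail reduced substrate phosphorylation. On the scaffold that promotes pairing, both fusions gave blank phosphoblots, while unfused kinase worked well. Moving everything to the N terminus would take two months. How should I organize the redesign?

A tethered motif can occupy its site almost constantly even when its affinity is poor, so those blank blots do not yet condemn the C terminus. The free fraction is 1/(1 + C/K), where C is the tail's effective concentration and K is its untethered dissociation constant. If C were 10 mM, weakening K from 10 µM to 1 mM would still leave about 90% capped. Your mutant tail also faces an intact site, and a scaffold that favors partner binding may favor tail binding too.

Postpone the redesign and make one construct. Keep the linker, scramble the motif without changing its composition, and displace the contact residues from their original register. Run equal amounts of this protein, unfused kinase and the native-tail fusion on the scaffold in one buffer.

If the scramble matches unfused kinase, the terminus tolerates a tail, and you can proceed to test a reporter there. Residual mutant binding would be the likely explanation, though still an inference. If the scramble inhibits, test a different scramble and the bare linker. Consider moving termini if those fail too.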